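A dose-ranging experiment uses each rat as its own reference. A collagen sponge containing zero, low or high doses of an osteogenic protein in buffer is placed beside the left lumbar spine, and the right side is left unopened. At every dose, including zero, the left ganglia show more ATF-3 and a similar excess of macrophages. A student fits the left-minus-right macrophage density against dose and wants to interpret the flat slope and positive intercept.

**1. Does the intercept measure the response to surgery?**

It measures surgery and implant together. The zero dose still includes a buffer-soaked sponge, which can cause macrophages to gather in ganglia and nerves that it probably does not touch. The right side had neither dissection nor sponge, so subtracting it leaves both effects in place. The flat slope shows only that the protein added nothing detectable.

**2. Doesn't the left-sided ATF-3 identify injury as the cause?**

It shows that neurons were injured or stressed. Dissection by itself can yield equally strong ATF-3 with a smaller macrophage buildup, so the marker cannot tell you what recruited the cells.

**3. How can the student divide up the intercept?**

She should add rats given the same left-sided exposure without a sponge, then count ED1-positive cells per area in ganglion and nerve at about one week. Their left-minus-right difference estimates surgery. Subtracting this from the zero-dose difference estimates the implant, meaning collagen plus buffer. Existing evidence is too sparse to supply that value for her product.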